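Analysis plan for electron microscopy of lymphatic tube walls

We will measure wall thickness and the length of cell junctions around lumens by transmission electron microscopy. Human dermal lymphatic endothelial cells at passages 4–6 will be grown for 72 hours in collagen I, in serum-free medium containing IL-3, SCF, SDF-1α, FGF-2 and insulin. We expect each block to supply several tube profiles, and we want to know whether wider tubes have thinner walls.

All cultures will also receive forskolin at 10 µM, IBMX at 100 µM, SB239063 at 10 µM and tubacin at 10 µM, beginning immediately after the collagen polymerizes. Every planned measurement requires a lumen. Without these additions, the cells form mostly cords that appear to fall apart, and cutting more sections would only sample a few exceptional tubes. With them, open, branched networks develop within two to three days. The full medium, drugs included, will be replaced at 48 hours.

At 72 hours, companion gels from each casting will be stained for CD31 and viewed in confocal cross-section to confirm lumens. Blocks for electron microscopy will be cut at positions specified in advance. A profile will count as a tube when endothelial cells enclose an open space, and solid profiles will be tallied separately.

Wall thickness and junction length will each be related to lumen diameter, with profiles grouped by gel and independent casting. We will report these relationships as properties of 72-hour tubes grown with the five factors and all four drugs.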